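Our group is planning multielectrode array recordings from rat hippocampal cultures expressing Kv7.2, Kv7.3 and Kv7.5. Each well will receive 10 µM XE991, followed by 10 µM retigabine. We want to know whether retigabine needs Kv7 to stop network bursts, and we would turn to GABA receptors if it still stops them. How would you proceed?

Add some patch recordings, since arrays cannot show whether Kv7 is fully blocked. At these concentrations, cloned Kv7.3/Kv7.5 goes from half blocked to above baseline through retigabine's action on that channel alone, while Kv7.4 recovers minimally. This may reflect Kv7.5 resisting XE991, or possibly Kv7.3 favouring activation by retigabine.

Experience differs among labs, so measure your neurons' Kv7 current at a relevant voltage in vehicle, at steady XE991 block, and with retigabine added. Let silenced bursts send you to GABA receptors only if that current remains almost wholly blocked.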